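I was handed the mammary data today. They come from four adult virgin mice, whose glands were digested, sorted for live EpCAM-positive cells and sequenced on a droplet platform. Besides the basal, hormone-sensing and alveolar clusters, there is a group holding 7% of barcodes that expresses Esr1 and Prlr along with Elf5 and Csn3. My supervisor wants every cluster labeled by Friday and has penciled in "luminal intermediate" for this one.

Each barcode records whatever entered one droplet, and luminal neighbors sealed by tight junctions can enter together despite digestion and sorting. Estimated doublet rates can then reach roughly 30%. The loading table counts only chance encounters, so I can't use it to defend this label.

I'll cluster each mouse separately and score cell cycle, keeping any distinct Mki67-positive population. Then I have four questions. Are UMI and gene counts higher than in both parents? Does the group lack its own markers? Do DoubletFinder calls concentrate there, with a 20% expected rate, pN = 0.25 and pK swept per mouse? Above all, can I rebuild it from its parents? I'll average normalized expression within each, average those two profiles, and look for a correlation of at least 0.99 with the group's mean, better than either parent achieves alone.

Four yeses mean I remove it as putative doublets, merge the cleaned samples and repeat at 10%. Singlet-level counts or unique markers mean it stays, though "intermediate" must wait until staining shows both programs inside individual cells.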